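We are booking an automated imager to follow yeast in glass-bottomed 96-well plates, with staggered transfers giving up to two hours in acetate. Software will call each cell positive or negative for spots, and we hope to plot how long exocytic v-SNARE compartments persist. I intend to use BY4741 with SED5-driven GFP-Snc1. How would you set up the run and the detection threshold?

Replace the reporter before tuning the software. Weakly expressed GFP-Snc1 disperses quickly in nearly every cell in acetate, so your curve would sit near zero while compartments were still present. Lowering the threshold would invite false spots, and tandem GFP does not help. The equivalent Snc2 fusion keeps a few bright, enlarged puncta, though why the two differ is unknown.

Put one GFP on the Snc2 N-terminus, at its own locus under the SED5 promoter, and use Drs2-3xmCherry as a trans-Golgi marker. Check by eye that the colours overlap in starved wells, then set a threshold for each channel and keep it fixed.

Include growing wells, where the software should find about five trans-Golgi puncta per cell. For wells in 2% potassium acetate, cover both the first 45 minutes and the last half hour. Expect around two enlarged Drs2 foci per cell, becoming fewer with time, and none in about a tenth of cells. Export the fraction of positive cells in each channel before any overlap score, and draw your persistence curve from GFP-Snc2.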